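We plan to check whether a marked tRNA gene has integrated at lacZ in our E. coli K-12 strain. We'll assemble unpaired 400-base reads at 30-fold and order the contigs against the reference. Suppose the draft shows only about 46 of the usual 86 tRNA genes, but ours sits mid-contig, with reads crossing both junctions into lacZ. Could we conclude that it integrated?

**Best answer:** You're reading a genome through a process that recovers some sequences poorly, which makes absences unreliable. Transposon mappers can likewise miss one end of a real insertion, probably because its sequence amplifies or aligns badly.

Your draft would have that problem. Repeats longer than a read break contigs, taking out whole tandem tRNA arrays and most rRNA-operon tRNAs. About 46 is normal, and extra coverage won't raise it.

To mislead you, though, that loss needs a conclusion resting on a missing gene or a total. Yours rests on a gene that is present, with both junctions read directly. Dropping other loci can't create that evidence. So yes, report integration at lacZ and cite the junction reads, with no further sequencing.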